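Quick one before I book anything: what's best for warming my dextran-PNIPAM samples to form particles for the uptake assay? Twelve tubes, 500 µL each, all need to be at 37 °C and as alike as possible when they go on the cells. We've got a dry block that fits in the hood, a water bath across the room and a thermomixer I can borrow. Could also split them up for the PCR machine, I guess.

Use the dry block in the hood. All twelve tubes get the same heating, and they stay warm until the moment you dose. That matters because heating rate affects particle size, and the particles can redissolve quickly if they cool towards the cloud point, usually around 32 to 35 °C.

1. Preheat the block, checking that the tubes fit snugly and a dummy containing 500 µL actually reaches 37 °C.
2. Start every sample fully dissolved and at the same temperature, in identical tubes. Use one stock where possible, since concentration and salt also affect size.
3. Give each tube the same time, with 15 minutes a sensible starting point. Load them 30 seconds apart and dose in the same order.
4. Have the medium at 37 °C and keep the plate on a warm surface, as it cools quickly in the hood.
5. Mix each sample gently in the same way, transfer promptly with prewarmed tips and return the plate straight to the incubator.

Borrow the thermomixer only if your block fits poorly or can't hold all twelve, and put it in the hood with little or no shaking. The bath heats faster, which can give smaller particles, but adds a cooling walk and contamination risk. I'd skip the PCR machine unless you need a programmed ramp, since splitting and pooling adds handling.

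If you can, run one spare tube in the block beforehand and check it by DLS at 37 °C after dilution into your warm assay medium, alongside a medium blank. Dilution and serum can change the size the cells actually see. Warm PNIPAM can also keep aggregating for hours at physiological salt levels. The dextran may prevent that, so check by reading again after your planned incubation time.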